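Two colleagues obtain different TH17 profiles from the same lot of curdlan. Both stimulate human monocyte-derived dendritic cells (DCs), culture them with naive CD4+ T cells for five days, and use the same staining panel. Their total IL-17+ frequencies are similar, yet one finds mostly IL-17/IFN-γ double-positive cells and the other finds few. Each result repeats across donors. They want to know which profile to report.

**Likely cause.** Check the notebooks first for the gap between adding curdlan and adding T cells. A gap of a few hours favors double-positive cells, because DCs take much longer to activate the TGF-β that curbs IFN-γ. Repeating either protocol merely reproduces its timing effect.

**Main test.** Divide one DC preparation into unstimulated, 3 h and 48 h groups, then run the five-day co-culture at 1:1. Add 20 ng/ml active TGF-β1 to duplicate 3 h wells. After restimulation, express double-positive cells as a share of all IL-17+ cells. If the gap is responsible, expect either longer priming or TGF-β1 to cut that share by well over half.

**Confirmation.** Blocking TGF-β receptor II with 5 µg/ml antibody should raise the share in 48 h wells. Track active TGF-β with reporter cells, since 48 h is workable but is not an established optimum.

**If the problem persists.** Look for excess IFN-β or blocked type I interferon signaling. Either prevents TGF-β activation.

**Reporting.** Give each profile with its priming time, and do not present the short-primed one as characteristic of curdlan.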